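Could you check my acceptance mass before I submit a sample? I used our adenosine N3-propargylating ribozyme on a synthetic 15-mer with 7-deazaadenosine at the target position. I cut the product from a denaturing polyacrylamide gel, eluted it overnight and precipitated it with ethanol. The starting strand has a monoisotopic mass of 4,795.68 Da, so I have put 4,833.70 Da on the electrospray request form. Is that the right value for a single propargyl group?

The target residue is 7-deazaadenosine, and that means your simple addition is right. Propargyl replaces one hydrogen and adds 38.02 Da, giving 4,795.68 + 38.02 = 4,833.70 Da.

The answer would differ with ordinary adenosine at that position. There, N3 propargylation lets water open the six-membered ring, and the resulting formamide loses its formyl group, so gel-purified material reads only 28 Da above the starting strand. The propargylated 7-deaza analogue stays at +38 Da, so your gel step calls for no correction.

Submit the form as written. Desalt the product, send some unreacted 15-mer with it, and ask for both to be measured under the same conditions. Make sure the facility reports deconvoluted monoisotopic masses, since that is the scale you used for the calculation. A peak at 4,833.70 Da, within the instrument's usual tolerance, supports the addition of one propargyl group, and any signal at 4,795.68 Da is remaining starting material. If the spectrum matches, carry on with your planned experiments.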